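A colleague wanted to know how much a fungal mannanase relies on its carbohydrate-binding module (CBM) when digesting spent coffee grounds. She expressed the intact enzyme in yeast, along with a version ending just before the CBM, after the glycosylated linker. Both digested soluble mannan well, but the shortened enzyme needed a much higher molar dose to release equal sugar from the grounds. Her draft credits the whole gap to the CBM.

That conclusion needs another control. A leftover glycosylated linker can itself hinder biomass digestion, potentially inflating the apparent CBM benefit severalfold despite normal soluble-substrate activity. She should also make the bare catalytic domain, ending a few residues past its last helix, since tighter cuts may destabilize it. At equal sugar yield, the bare domain's molar dose divided by the intact enzyme's gives the net benefit of CBM plus linker. Findings differ between laboratories, so she should check whether her original truncation really needs a higher dose than the bare domain.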